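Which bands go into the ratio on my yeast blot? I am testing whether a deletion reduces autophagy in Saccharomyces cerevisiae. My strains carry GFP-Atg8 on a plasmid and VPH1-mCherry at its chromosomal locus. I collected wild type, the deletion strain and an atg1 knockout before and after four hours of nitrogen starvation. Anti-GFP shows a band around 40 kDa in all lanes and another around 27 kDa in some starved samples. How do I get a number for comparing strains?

Use the 27 kDa band as your product and calculate free GFP / (free GFP + GFP-Atg8) for each lane. This is the ordinary GFP-Atg8 processing assay, and it suits your strains.

There is a situation in which red and green tags complicate things. When both sit in tandem on Atg8, they can come off as a single piece of roughly 54 kDa. That can happen in Dictyostelium given ammonium chloride, where counting only free GFP may make normal and defective cells look equally inactive. In your yeast, however, mCherry is attached to Vph1, a vacuolar membrane protein. GFP is the only tag on Atg8, so the fragment that survives in the vacuole is free GFP.

To get reliable numbers:

1. Start from an unsaturated image that shows both bands. The one around 40 kDa matches the uncleaved fusion.
2. Draw consistent boxes around both positions in every lane, including lanes where the lower band is invisible, and subtract nearby background.
3. Divide the lower signal by the sum of the two. Using the sum helps allow for differences in loading and reporter abundance.
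4. Confirm that starvation raises the value in wild type and that the atg1 knockout shows little or no free GFP. This ties the fragment to autophagy. Substantial free GFP in that knockout would point to another source, such as breakdown during extraction.
5. Compare the deletion with wild type at the same starvation time, and repeat with independently grown cultures.

If the deletion repeatedly falls below wild type, it is impaired in delivering the reporter to the vacuole or in processing it there. Your red marker can help you follow that up, since it outlines the vacuole and lets you see whether green signal gets inside. Report the ratio as relative processing, because it does not measure an absolute rate.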